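Whatever one contender takes from a fixed supply, another goes without. Microscopists count DNA breaks by having an enzyme attach fluorescent building blocks to the broken ends. Natural building blocks in the mixture probably attach faster, so some ends receive only dark tails and go uncounted.

Chemists joining two molecules through a reactive intermediate face something similar. A base added to help the reaction can attack that intermediate itself, making side products and lowering the yield. In both cases, a helper takes the intended partner's place.

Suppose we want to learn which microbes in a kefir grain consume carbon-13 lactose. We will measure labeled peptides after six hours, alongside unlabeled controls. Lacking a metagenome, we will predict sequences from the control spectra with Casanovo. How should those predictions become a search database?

Here too, contenders share something indivisible, and each wrong winner displaces a right one. A spectrum, like the intermediate, gets one partner. Wrong predictions of the correct mass, fitted to that spectrum, can outscore the true peptide, crediting its label to the wrong microbe or none. Deleting them afterward restores nothing.

Filter before searching, since removing rivals can gain more correct labeled peptides than it costs. Start with scores above 0.99 and search at a 1% false discovery rate. Kefir may need another cutoff, so search afresh at several, choosing whichever yields the most labeled peptides that recur across samples and match plausible organisms.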